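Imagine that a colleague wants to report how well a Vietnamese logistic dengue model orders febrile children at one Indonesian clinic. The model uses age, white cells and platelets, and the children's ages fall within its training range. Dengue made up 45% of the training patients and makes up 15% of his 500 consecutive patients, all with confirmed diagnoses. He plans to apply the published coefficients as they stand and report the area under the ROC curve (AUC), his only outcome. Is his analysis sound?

A logistic model's probabilities reflect how common the disease was in its training population. When the model moves to a site with a different prevalence, that difference can leave its probabilities too high or too low. Anyone who needs those probabilities should take prevalence from confirmed local diagnoses, adjust for it and check the fit. Estimating it from the scores is unreliable, with expectation-maximisation typically overshooting by around a fifth in Southeast Asian dengue transfers.

Your colleague, however, wants only the AUC within one clinic, and his analysis is sound. The AUC is the chance that a randomly chosen child with dengue scores higher than a randomly chosen child without it, with ties counted as half. It depends entirely on the order of the scores.

The prevalence adjustment is logit(q) = logit(p) + logit(π) − logit(t), where p is the original prediction, q the adjusted one, π the local prevalence, t the training prevalence, and logit(x) = ln[x/(1 − x)]. Here it would subtract about 1.53 from every child's log-odds. No child would overtake another, so the ROC curve and its area would be identical.

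He can proceed as planned:

1. He calculates each child's score from the published intercept and coefficients, with age and blood counts in the units that the model specifies.

2. He separates the scores by confirmed diagnosis, giving 75 children with dengue and 425 without.

3. He compares every dengue score with every non-dengue score, counting 1 when the dengue score is higher, 0.5 for a tie and 0 otherwise. Dividing the total by the 31,875 pairs gives the AUC.

4. He obtains the usual 95% confidence interval, by DeLong's method or by bootstrapping the children.

He should report that AUC and interval, calculated from the unadjusted predictions, as the model's ability to rank febrile children at this clinic.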